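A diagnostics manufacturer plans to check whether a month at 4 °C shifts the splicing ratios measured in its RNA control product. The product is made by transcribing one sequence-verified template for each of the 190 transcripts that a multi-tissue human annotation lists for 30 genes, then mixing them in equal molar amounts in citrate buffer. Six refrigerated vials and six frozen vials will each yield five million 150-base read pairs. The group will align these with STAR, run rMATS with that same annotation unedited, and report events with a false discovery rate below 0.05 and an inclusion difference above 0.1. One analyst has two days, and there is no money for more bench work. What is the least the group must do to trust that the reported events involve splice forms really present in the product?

Our usual worry with a multi-tissue annotation would be that it lists isoforms absent from the sample, letting rMATS build events around forms that were never there. Here, though, we made every one of the 190 listed transcripts from a verified template. The annotation is our ingredient list, so pruning it or confirming isoforms with long reads would add little.

Could a form be too scarce to see? Equal molar mixing makes that unlikely, and five million pairs divided by 190 gives roughly 26,000 per transcript on average, with fewer for short ones. Could storage create new forms? There is no spliceosome in the vial, so we would expect breakage. That could shift coverage and measured inclusion, but such a shift is what we are testing for. Leftover template DNA would carry the same junctions as its transcript.

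That leaves library preparation and analysis. Reverse transcriptase can switch templates, PCR can join related molecules, and STAR can misplace a read. These errors would matter if they could become events, and they can, because rMATS uses reads to add new combinations of annotated splice sites even with novel splice site detection off. Such artifacts should be rare and similar in both groups, so they are unlikely to pass both thresholds, but the thresholds do not strictly exclude them.

We should therefore run the analysis as planned, leave novel splice site detection off, and exclude any hits whose IDs appear in the fromGTF.novelJunction files that rMATS already writes. That takes minutes and needs no bench work. I expect it to remove few hits or none, and I am highly confident that the remaining events will involve splice forms we put into the product.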